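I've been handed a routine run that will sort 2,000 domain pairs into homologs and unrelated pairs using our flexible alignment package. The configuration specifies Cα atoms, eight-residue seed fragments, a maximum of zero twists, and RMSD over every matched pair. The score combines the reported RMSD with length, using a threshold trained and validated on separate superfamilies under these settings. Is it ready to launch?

I'd be taking a measure of fit straight from a program capable of reshaping what it compares. That can blur a classification, since wrong partners also fit well once their pieces are free to move. With proteins, commonplace fragments get lined up one at a time, and a decoy ends up with an RMSD worthy of a homolog.

For that to happen, though, different fragments must receive different transformations. With the twist maximum at zero, the whole alignment is one block, with one rotation and one translation. The seeds only help to find the matches. Any disagreement in their overall arrangement remains in the RMSD, and every matched pair is counted.

The reported value is therefore already a rigid RMSD, and the threshold was set on that same quantity. I'll launch the run as configured.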